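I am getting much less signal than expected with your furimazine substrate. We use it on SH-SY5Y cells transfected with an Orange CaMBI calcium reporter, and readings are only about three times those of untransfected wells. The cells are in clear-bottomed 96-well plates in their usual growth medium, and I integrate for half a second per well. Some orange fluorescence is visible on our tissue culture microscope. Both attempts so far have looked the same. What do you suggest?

My first suspect is low expression, since SH-SY5Y cells transfect poorly and a few orange cells can be misleading. Growth medium also hurts, because serum raises furimazine background and phenol red absorbs light.

Next time, compare your medium with phenol red-free, serum-free medium or HBSS, adding freshly diluted substrate just before reading. Use white plates with white backing, remove any emission filter, and integrate for one second. Much of CaMBI's light is orange, so a blue NanoLuc filter discards it.

Count the fluorescent fraction too, and include a plain NanoLuc control if available. If that is also dim despite good transfection, try fresh substrate stock and check the reader gain. If fewer than roughly 20% of cells fluoresce, optimize transfection or switch to nucleofection or lentivirus. If only CaMBI stays dim, look at high magnification, since overexpressed CaMBI 110 can form fluorescent puncta that give little luminescence. If you see them, use less DNA or read earlier. Resting CaMBI is dimmer by design, so confirm a rise with 2 µM ionomycin.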